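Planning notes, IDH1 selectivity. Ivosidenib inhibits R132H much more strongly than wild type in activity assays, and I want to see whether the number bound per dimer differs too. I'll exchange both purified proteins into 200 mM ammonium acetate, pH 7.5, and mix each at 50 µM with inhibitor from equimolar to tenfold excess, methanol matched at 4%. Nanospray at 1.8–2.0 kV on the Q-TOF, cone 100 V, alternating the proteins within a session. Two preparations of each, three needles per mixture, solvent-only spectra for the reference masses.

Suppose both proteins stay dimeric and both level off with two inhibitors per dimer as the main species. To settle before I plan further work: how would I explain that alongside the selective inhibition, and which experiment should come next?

Your spectra would count the sites that can be filled at high concentration, whereas the activity assays measure how well the inhibitor competes during turnover. With 50 µM protein and excess ligand, dissociation constants of 10 nM and a few micromolar would both give nearly full occupancy. A large affinity difference could therefore sit beneath identical plateaus.

I would consider whether the two ligands are electrospray adducts, since up to 500 µM inhibitor can leave some on the protein as droplets dry. But nonspecific attachment should produce a ladder that keeps moving towards three, four and more as you add compound. Levelling off at two on a homodimer, with little beyond it, fits one site per subunit much better. The 100 V cone could also strip ligand, but that lowers the count, and it would be a coincidence for it to trim both proteins to the same stable pair.

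The more important difference is that your spray solution has no added magnesium or substrate. Allosteric inhibitors of this class favour an open, inactive enzyme and oppose productive metal and substrate binding. Wild type binds magnesium and isocitrate well, which pulls it into the closed, active state. R132H binds its magnesium and 2-oxoglutarate more weakly and is much less protected. The two proteins can thus have the same capacity, and even similar intrinsic affinities, yet very different IC50 values.

I would conclude that the number of sites does not explain the selectivity, and that differential competition by metal and substrate is the likeliest cause. Next, measure ivosidenib IC50 values for both enzymes while varying magnesium and substrate separately around their respective Km values, with cofactor fixed and enough preincubation for slow binding. Competition predicts that wild-type inhibition will strengthen and the gap will narrow as protection is reduced. If the gap persists, compare intrinsic affinities and off-rates at much lower protein concentrations.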